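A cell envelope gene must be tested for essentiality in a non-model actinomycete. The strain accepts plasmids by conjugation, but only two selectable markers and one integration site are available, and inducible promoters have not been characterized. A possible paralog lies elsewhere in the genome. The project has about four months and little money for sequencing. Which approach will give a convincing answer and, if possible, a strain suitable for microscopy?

I would attempt the deletion with and without a second copy of the gene, which needs no inducible promoter. Use one marker on a suicide vector carrying an unmarked, in-frame deletion with 1.5 to 2 kb flanks, plus gusA for spotting backbone loss if the host lacks that activity. Into a verified single crossover strain, introduce either the complementing gene or empty vector at the integration site, using the second marker.

Passage without selection for the suicide vector, then genotype 50 to 100 backbone-free colonies per background by PCR. Frequent deletions with complementation and none without are convincing evidence of essentiality under those conditions. Run the passages and screening on an osmoprotective medium such as high-sucrose LPMA too, and wait for tiny colonies. Even with a working paralog, a wall mutant may be unrecoverable on routine agar yet grow normally there once established, though this may not apply to your species. A third background overexpressing the paralog tests whether it can substitute. Allow about three months, with Sanger sequencing only for constructs and junctions.

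For microscopy, a viable deletion mutant is all you need. Try any recovered on sucrose promptly on routine agar, since prolonged osmotic stress can select wall-deficient variants. In case the gene is essential, spend the first month also testing a theophylline riboswitch with a reporter, at roughly 0 to 4 mM inducer. If it regulates well, use it to control the complementing copy, delete with inducer present, and image after washout.

If recombination is too rare, CRISPRi with two independent guides is the fallback, though polarity weakens the conclusion. A functional fluorescent fusion as the sole copy would still give you localization.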